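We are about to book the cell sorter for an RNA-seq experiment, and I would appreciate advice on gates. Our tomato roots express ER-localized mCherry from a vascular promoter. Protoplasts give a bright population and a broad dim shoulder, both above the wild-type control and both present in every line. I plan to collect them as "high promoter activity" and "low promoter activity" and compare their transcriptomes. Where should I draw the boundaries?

Gating now could give you a "low activity" sample full of neighbors that never used the promoter. Alongside the ER protein, your construct may make free mCherry that moves through plasmodesmata before digestion. The sorter measures total fluorescence and cannot tell the two apart. Wild type controls only for autofluorescence, and additional lines repeat the construct's behavior.

Examine intact roots first, using thin, high-magnification confocal sections through nuclei and an exposure suited to the dim cells. Expressing cells should show a network and a ring around a dark nucleus. Neighbors with only nuclear and cytoplasmic signal, fading away from the vasculature, are probably importing protein, though weak expression is possible. Then sort a small sample from each gate and score it the same way.

Label a fraction as expressing only if its cells show clear ER signal. No established intensity cutoff removes mobile protein, and its importance in tomato needs checking. If the shoulder contains free signal, remake the reporter with ER-targeted YFP and see whether the shoulder disappears at comparable sensitivity.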